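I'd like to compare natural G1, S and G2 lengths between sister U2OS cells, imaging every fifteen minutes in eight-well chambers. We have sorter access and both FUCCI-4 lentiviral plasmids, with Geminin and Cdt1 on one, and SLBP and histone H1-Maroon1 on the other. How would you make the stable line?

One of those labels lodges in the chromosomes whose cycle you're timing. Tools in contact with living machinery can alter it before you collect any data. Recording pipettes, for instance, can undercount connections in brain slices, possibly because their solution leaks out and silences synapses.

In U2OS, stable H1-Maroon1 can impair proliferation, though we don't know how. Both sisters could run slow, and their agreement would falsely reassure you.

Delete it before packaging, as the other three reporters cover your phases. Confirm the EcoRI sites, cut, religate the backbone and sequence. Add separate resistance cassettes, transduce and select for both vectors. Then sort along the cycling trajectory, and don't take the brightest Cdt1/SLBP cells for G1, because they're often quiescent or senescent.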